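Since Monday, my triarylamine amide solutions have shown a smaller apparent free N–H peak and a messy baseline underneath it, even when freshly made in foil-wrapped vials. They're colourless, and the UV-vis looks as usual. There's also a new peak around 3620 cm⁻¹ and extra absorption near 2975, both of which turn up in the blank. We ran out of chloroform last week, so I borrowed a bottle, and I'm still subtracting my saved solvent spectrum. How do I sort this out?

The borrowed chloroform is almost certainly stabilised with ethanol, whereas your old bottle probably contained amylene. The 3620 cm⁻¹ peak fits ethanol's free O–H stretch and 2975 its C–H stretch, and both appear in your blank. Check the label for about 0.5 to 1% ethanol.

That causes two problems. Your saved spectrum leaves ethanol's broad bonded O–H absorption under the N–H region, spoiling the baseline. Ethanol, at roughly 0.1 to 0.2 M, can also hydrogen bond to your amide, so some of the free N–H loss may be real. Colourless solutions with normal UV-vis give no reason to suspect photo-oxidation.

The simplest fix is to get amylene-stabilised chloroform, ideally the previous grade, and remake one solution at a familiar concentration. Rinse and dry the cell, then record a fresh blank from that bottle. The usual peak should return. While you wait, reprocess this week's spectra against the borrowed solvent in the same cell. Whatever recovers was subtraction error, and any remaining deficit probably reflects ethanol binding.

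If you can't get a replacement, pass a small portion through activated basic alumina in the hood and check that 3620 has gone. Keep it dark and use it that day, because unstabilised chloroform forms phosgene and HCl.

Repeat any quantitative measurements made since Monday, including illumination runs, as subtraction can't undo a change in assembly. You can recover the compound by evaporating those solutions and drying under vacuum in the dark.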